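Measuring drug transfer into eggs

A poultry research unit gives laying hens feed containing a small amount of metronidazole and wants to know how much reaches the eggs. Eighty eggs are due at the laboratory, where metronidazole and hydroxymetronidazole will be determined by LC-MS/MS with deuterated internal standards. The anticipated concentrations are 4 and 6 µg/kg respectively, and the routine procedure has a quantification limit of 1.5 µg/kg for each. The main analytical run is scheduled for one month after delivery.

The most important decision is where the eggs spend that month. A refrigerator keeps them edible but does not preserve these residues. At 4 °C, expect to lose around 60% of the parent drug and 75% of its metabolite, whereas both keep for a month at −20 °C. Internal standards compensate only for losses after their addition, and controls spiked on the day reveal nothing about storage.

The work should proceed as follows.

1. Freeze on the day of delivery. Homogenise the eggs, assay a portion, and put the rest at −20 °C in single-use aliquots. Pool only if a uniform material is required.

2. Where refrigeration cannot be avoided, forecast the concentrations on the day of analysis. After one month, metronidazole is approximately its starting value × 0.40, and hydroxymetronidazole its starting value × 0.25. Here that means 1.6 and 1.5 µg/kg. For other intervals, raise each fraction to the number of months, remembering that this assumes first-order loss, which is unproven.

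3. Judge the procedure against these forecasts. Both lie at or barely above its limit, so many eggs would be unquantifiable. Refrigerated eggs therefore need a more sensitive preparation, such as solid-phase extraction with concentration. Promptly frozen eggs should not.

4. Set matrix-matched calibration levels to bracket both forecast and starting values, for example 0.5 to 10 µg/kg, within the validated range.

5. Verify retention early enough to revise the procedure. Measure replicate stored aliquots, preferably from the treated hens, against fresh standards, and divide by the initial result.

Every result should carry its storage time and temperature, since a negative after weeks of chilling cannot establish that no transfer occurred. The fractions are thinly supported planning values and must not be used to correct reported concentrations. Rates may differ with concentration and between intact and homogenised eggs. Longer freezing and repeated thawing require separate checks.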